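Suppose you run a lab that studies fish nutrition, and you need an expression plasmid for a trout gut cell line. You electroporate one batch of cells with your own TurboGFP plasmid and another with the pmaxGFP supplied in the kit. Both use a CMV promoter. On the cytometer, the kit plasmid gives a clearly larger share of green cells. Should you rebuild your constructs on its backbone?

First put your exact reporter, with its translation start context, into the kit backbone, and compare that with your plasmid at equimolar doses. Why? A cell counts as positive only when it outshines autofluorescence. TurboGFP is a close, nonaggregating relative of the kit's GFP, yet it can give dimmer cells, and therefore fewer positives, from equal DNA delivery. The evidence is limited, so run the original pmaxGFP alongside to check this in trout cells. If both TurboGFP plasmids score alike and trail it, the reporter explains the gap, and you can keep your backbone.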